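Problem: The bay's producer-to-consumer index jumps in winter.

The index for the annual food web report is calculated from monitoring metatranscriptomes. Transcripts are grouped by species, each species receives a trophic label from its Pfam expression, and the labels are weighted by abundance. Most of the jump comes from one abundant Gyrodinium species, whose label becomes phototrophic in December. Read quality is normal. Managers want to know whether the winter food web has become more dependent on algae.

Possible cause: The label may depend on the database used to group transcripts. Genes absent from a reference can appear unexpressed, distorting the profile enough to reverse a call and move the whole index. Rerunning with other thresholds on that reference cannot rule this out.

Check: Repeat the species assignment with a second database that covers the organism, such as PhyloDB if you used EukProt. Prefer different source transcriptomes. Leave the search settings, model features, training scaler and completeness filter unchanged. Take monthly majority labels within each database and calculate the index twice. A bin too sparse to classify counts as missing evidence.

Now sum that species' transcripts per million by KEGG pathway in both bins. Look at whether photosynthesis and carbon fixation actually gain on digestion and other catabolism in December. Distrust a phototrophic label, even a unanimous one, if photosynthesis transcripts are scarce or the species is a known heterotroph.

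Action: Present the jump as a predicted ecological change only if it persists with both databases and matches the pathways. Otherwise, show both index values and flag the species as unresolved. Confirming a change in diet takes feeding measurements.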